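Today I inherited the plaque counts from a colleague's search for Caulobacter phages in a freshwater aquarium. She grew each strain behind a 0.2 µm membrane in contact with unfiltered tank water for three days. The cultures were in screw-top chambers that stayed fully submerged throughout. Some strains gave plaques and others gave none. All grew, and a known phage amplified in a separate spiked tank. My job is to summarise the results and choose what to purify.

Could the blanks reflect lost liquid? I would suspect that with a loosely lidded filter plate resting on water, where wells can shrink despite the contact and phage recovery suffers. There I would repeat with every well closed by adhesive PCR film.

These chambers were shut and underwater, however, with no open air to dry into and no lower water level to drain towards. I can read her counts normally. I will pick and purify plaques from the positive strains and record the rest as having no phage detected in this sampling.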